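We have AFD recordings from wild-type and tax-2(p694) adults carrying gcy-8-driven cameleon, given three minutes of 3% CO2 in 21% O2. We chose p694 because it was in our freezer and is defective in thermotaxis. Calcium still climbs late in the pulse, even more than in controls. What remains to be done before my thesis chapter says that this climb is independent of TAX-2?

Image the null, tax-2(ot25), alongside both strains. Because p694 is a promoter deletion, defective thermotaxis does not prove that AFD lacks TAX-2. Expect the late climb to vanish in the null, which would reverse your conclusion.

Cross in the same sensor, keep faint progeny, and sequence both alleles. The gcy-8 promoter needs tax-2, so the null will be dim. Use longer exposures with matching wild-type controls, and collect 10–20 worms per genotype across several days, including mock switches.

Neither allele silences AFD, so calculate (Rf − R0)/R0 from YFP/CFP for each phase, adjusting these windows to your controls.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Climb | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Call the climb absent only if a normal one would exceed the null's noise. Why the alleles differ is unresolved, and AFD-specific rescue would help you investigate.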